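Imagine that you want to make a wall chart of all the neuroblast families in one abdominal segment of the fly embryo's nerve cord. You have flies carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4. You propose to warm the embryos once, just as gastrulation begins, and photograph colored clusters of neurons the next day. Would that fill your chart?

Each colored cluster arises when heat-induced flipase rearranges the reporter in a precursor and its descendants inherit the change. We think this happens after delamination, though a delayed window favoring dividing cells remains possible. The outcome is clear: your early shock yields too few clones from six late-delaminating neuroblasts, and early neuroblasts' clones usually omit their first-born cells.

So take a fresh group of embryos and give them 28 minutes at 37°C at stage 11. You gain the six lineages, while the first-born cells stay missing. Build your chart from both groups.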